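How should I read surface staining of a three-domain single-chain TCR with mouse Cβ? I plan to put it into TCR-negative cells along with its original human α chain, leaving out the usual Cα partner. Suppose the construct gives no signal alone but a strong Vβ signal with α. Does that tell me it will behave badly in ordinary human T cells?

That signal establishes that pairing is possible, without telling you how common it will be. Full-length human β can cut such staining about fivefold, and endogenous β probably competes similarly. Repeat with and without a β from another Vβ family, using parental α and a CDR3α-silenced construct that still reaches the surface with Cα. Any restored multimer binding means Vα replacement. If β removes it, keep your construct. Competition can mask functional hybrids, though, so check binding and antigen responses with the silenced construct plus parental α in primary T cells before advancing.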